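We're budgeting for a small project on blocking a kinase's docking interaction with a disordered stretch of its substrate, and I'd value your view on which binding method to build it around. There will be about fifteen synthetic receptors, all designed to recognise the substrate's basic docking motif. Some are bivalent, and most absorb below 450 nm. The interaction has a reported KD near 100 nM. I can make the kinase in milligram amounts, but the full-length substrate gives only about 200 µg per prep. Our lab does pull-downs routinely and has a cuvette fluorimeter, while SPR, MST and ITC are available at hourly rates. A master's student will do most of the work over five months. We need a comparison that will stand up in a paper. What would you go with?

I'd build it around fluorescence anisotropy competition, using a docking peptide labelled with a far-red dye such as Cy5. It avoids your receptors' absorbance, spares the substrate and is cheap to replicate. Check that your fluorimeter has polarisers; otherwise, use MST.

Measure the KD with 10 to 20 nM peptide, then titrate receptors at about 200 nM kinase, in three independent runs. Add kinase last, since preformed complexes can resist displacement, and check for drift. Include 0.01% Tween 20 and unlabelled peptide as a positive control.

Run each receptor without kinase too, watching total intensity, since binding or crosslinking the peptide can itself raise anisotropy. Report IC50s under identical conditions, because standard Ki conversions assume the inhibitor binds the protein.

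Confirm the best three by pull-down with full-length substrate, and use ITC with unlabelled peptide for affinity and bivalent stoichiometry. Before the pull-down, check bait-free beads for receptor uptake or prey retention, since resin binding can hide real inhibition.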